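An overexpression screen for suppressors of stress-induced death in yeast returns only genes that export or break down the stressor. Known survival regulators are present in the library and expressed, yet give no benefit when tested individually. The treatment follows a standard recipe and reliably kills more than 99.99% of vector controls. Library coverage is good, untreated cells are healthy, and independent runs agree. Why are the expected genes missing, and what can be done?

The selection is most likely too harsh. At more than 99.99% killing, cells probably die from direct damage that no survival pathway can offset, so the only genes that help are those that lower the dose the cell experiences. Acetic acid and hydrogen peroxide both behave this way, causing regulated death at moderate doses and necrosis at high ones. The failure of known regulators when tested individually points to the conditions, and agreement between runs only shows that the same bias is reproducible.

Recalibrate using those regulators as positive controls. Compare two or three with empty vector and one detoxification hit across six to eight doses and a few exposure times, counting colonies against untreated samples. Choose the condition that best separates the regulators from vector, often around 10 to 30% vector survival. Fix the growth phase, cell density, pH and induction time, since each shifts the effective dose.

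A milder selection lets many cells through by chance, so measure enrichment instead of picking survivors. Sequence the plasmid inserts or barcodes before and after treatment in three replicates, with an induced, untreated pool to correct for growth effects. Keep at least a few hundred surviving cells per construct. Two or three rounds with recovery between them will amplify modest benefits, as a threefold advantage becomes roughly 27-fold after three rounds. First spike a known regulator into vector cells at 1% and confirm that it enriches.

If no dose reveals protection, check that the proteins are functional by complementing their deletions, and try weaker expression or a longer induction before stress. If deleting them does not alter survival either, they may not govern this kind of death. Exporters and degrading enzymes will still appear in the new screen, so retest hits in fresh transformants against an unrelated stressor to help identify the general survival genes.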